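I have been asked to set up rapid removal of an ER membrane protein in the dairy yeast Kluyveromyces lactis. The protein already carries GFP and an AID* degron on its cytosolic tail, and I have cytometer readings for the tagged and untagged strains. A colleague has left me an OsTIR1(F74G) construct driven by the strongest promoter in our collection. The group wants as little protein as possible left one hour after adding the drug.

I should not assume that the strongest promoter will clear the most protein. In budding yeast, moderate ADH1 expression is already sufficient, whereas very strong TDH3 expression can increase degradation before treatment and leave more target afterwards. Perhaps surplus receptor occupies target and ubiquitin ligase separately and fails to connect them, although that is unproven.

The evidence covers only a few abundant Saccharomyces proteins, so I must find the right level for this species myself. I will integrate the receptor at one locus under weak, moderate and strong promoters, with moderate as my working choice. Growing cultures will get 0.5 µM adamantyl-auxin, and I will read them at 0, 15, 30, 60, 90 and 120 minutes.

With F as signal, B as untagged background and N as the tagged strain lacking receptor, basal loss is 1 − (F(0) − B)/(N − B). The fraction remaining is (F(t) − B)/(F(0) − B).

I will keep whichever strain has least target at 60 minutes with tolerable basal loss. Saccharomyces can exceed 95% removal by then, but I cannot promise that here.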